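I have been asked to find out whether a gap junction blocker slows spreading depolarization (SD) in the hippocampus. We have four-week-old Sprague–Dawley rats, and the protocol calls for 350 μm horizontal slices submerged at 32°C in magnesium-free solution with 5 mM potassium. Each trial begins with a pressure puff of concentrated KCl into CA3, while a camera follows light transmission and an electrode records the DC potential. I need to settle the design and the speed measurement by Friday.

My first question is whether I will have waves to measure. Submerged rat slices in this solution mostly produce seizure-like events and rarely develop SD on their own, even when the animals are young. If I were waiting for spontaneous waves, I would need mice with flow on both sides of the slice, or an interface chamber for the rats.

Here, though, every trial starts with a KCl puff. Focal potassium evokes SD in submerged rat tissue, so the low spontaneous rate has no bearing on this job. I will keep the animals and the chamber.

I will establish a puff that works reliably in untreated slices, then fix its pressure, duration and position. Slices from each rat will be randomized to blocker or vehicle. I will confirm each SD by a negative DC shift of several millivolts together with a traveling rise in transmission. Speed is the distance the front moves divided by the time taken, measured away from the puff site. Then I will compare the groups, accounting for slices that share an animal.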